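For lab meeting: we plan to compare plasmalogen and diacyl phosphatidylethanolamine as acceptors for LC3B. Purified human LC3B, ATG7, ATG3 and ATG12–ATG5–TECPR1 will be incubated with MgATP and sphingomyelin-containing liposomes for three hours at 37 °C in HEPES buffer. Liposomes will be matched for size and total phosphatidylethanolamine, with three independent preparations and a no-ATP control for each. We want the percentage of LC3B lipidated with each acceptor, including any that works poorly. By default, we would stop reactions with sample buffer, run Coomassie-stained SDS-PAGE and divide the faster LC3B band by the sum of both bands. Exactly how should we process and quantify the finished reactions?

The calculation requires the faster band to contain only lipidated LC3B, and both conjugates to survive processing. The plasmalogen vinyl ether is acid-labile, which argues against acid precipitation. Acetic acid in the stain is harmless to the measurement, however, because the bands have already separated. Brief, moderate warming in sample buffer should preserve the linkage, while the reducing agent releases LC3B from its ATG7 and ATG3 thioesters, correctly returning it to the unlipidated pool. Matched liposomes should affect migration similarly in both arms.

MgATP needs more thought, since it modifies LC3B before any lipid is involved. ATG7 adenylates the C-terminal glycine and then forms a thioester. When the acceptor is poor, activated LC3B has three hours to accumulate or undergo side reactions. From recollection rather than firm principle, lipid-free ATG8 products, including the adenylate, can run faster than the starting protein, close to the lipidated form. The no-ATP control cannot expose this, because it abolishes those products along with lipidation. Such a band could be largest where lipidation is weakest, making an inactive acceptor appear to work, and simple background subtraction would be unreliable for the same reason.

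Lipid attachment therefore needs to be established by something besides mobility. Liposome flotation alone could carry up noncovalently bound protein, whereas Triton X-114 phase separation should draw either two-chain conjugate into the detergent phase and leave lipid-free LC3B in the aqueous phase.

Each reaction should be stopped with EDTA, sampled for total input, dissolved in cold Triton X-114 at neutral pH and warmed to separate the phases. After washing the detergent phase, equivalent fractions should be run in reducing sample buffer with detergent matched across lanes. The percentage lipidated is detergent-phase LC3B divided by total recovered LC3B, measured within the stain's linear range and checked against input. A complete ATP-containing reaction with phosphatidylethanolamine-free liposomes, processed identically, establishes carryover.

The default ratio risks overstating a poor acceptor, so the phase-separated measurement should be the one reported.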